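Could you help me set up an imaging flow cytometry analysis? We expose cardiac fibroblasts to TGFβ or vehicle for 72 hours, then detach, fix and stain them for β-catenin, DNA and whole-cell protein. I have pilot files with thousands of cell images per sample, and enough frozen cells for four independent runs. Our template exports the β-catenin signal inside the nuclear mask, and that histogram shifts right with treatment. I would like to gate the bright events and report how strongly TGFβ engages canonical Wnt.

Base the analysis on each cell's nuclear:cytoplasmic ratio. TGFβ can increase β-catenin everywhere in a fibroblast while Wnt transcription stays off, and those cells would pass your brightness gate. Dividing by the cytoplasmic signal removes a proportional increase and shows whether the protein favours the nucleus.

1. Run vehicle, TGFβ and secondary-only samples each time, along with APC siRNA and its non-targeting control. True activation stabilises cytoplasmic β-catenin too, so you need the knockdown to show whether, and how far, your ratio moves.
2. Select focused single cells. Draw the nuclear mask from DNA and the cell mask from the protein stain, then subtract the first from the second to obtain cytoplasm.
3. Export mean pixel intensity for both compartments. Apply the same masking to secondary-only cells to get each background.
4. For each event, compute **(nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background)**. Leaving uniform background in drags values towards one, particularly in dim cells.
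5. Take a median per sample and compare TGFβ with vehicle, paired by run. Show both compartment intensities alongside it.
6. If treatment alters cell shape, see whether a narrow cytoplasmic ring around the nucleus gives the same answer.

An increase in both nuclear signal and ratio supports activation. If both compartments gain signal while the ratio holds or drops, describe accumulation without nuclear enrichment. Staining for "active" β-catenin, LEF1, TCF7 or collagen I will not settle the matter, because TGFβ can raise them all without activating the pathway.

Support for this approach comes largely from one cell line, and other groups' results are mixed. Test your conclusion with AXIN2 expression or a TOP/FOP reporter in parallel cultures with matched serum. There is no established ratio cutoff for a gate, and weak, brief or ligand-driven responses might escape detection.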